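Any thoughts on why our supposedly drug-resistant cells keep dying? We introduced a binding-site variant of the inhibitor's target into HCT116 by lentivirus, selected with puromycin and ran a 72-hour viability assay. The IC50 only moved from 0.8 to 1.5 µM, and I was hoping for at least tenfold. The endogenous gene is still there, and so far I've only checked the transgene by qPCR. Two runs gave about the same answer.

Most likely the cells make too little resistant protein, or only some express it. Puromycin survival and qPCR establish neither. Blot for it alongside the endogenous protein, and check uniformity by staining or flow if it is tagged. If it is low, sort higher expressers or use an EF1-alpha construct with the marker linked to the transgene. Confirm the plasmid sequence too.

The next possibility is that the drug kills through another target at around 1.5 µM, capping your shift. Alternatively, the variant may still bind drug or function poorly. To separate these, treat variant, wild-type transgene and empty-vector cells with roughly 0.03 to 10 µM for a few hours and measure a direct marker of target activity. If activity persists at lethal doses, suspect off-target killing and try a chemically distinct inhibitor that the variant should also resist. If activity falls despite good expression, try another substitution.

The endogenous gene usually doesn't prevent resistance, but it can if the drug traps its target in a toxic complex or the protein forms mixed oligomers. In that case, knock it out with guides that spare the transgene, or knock in the variant, which works well in HCT116.

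Don't count the twofold shift as resistance until you have the wild-type transgene comparison, since extra target alone could produce it.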